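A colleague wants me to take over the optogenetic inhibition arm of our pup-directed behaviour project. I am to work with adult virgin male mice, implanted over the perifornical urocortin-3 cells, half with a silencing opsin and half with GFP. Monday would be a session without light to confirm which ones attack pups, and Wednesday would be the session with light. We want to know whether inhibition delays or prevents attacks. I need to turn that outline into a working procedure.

First I must confirm, with the laser off, that each male really attacks. Without that, a peaceful Wednesday could simply mean that I had picked a peaceful mouse.

I did pause over putting an unlit test first. When these cells are activated to suppress retrieval in virgin females, one such test leaves them parental under later stimulation, so those experiments should start with the light on. Mine involves inhibition in aggressive males, and there silencing still cuts attacks after a laser-off encounter. I have no reason to give up Monday.

The procedure will be as follows.

1. I will habituate every male to the room and patch cord, and define an attack and the maximum test length in advance, within our approved welfare protocol.

2. On Monday I will connect the cord, leave the laser off and introduce a pup away from the nest. I will time from first contact to attack, staying ready to remove the pup the moment it is bitten and attend to it under that protocol.

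3. Confirmed attackers will go forward, under the same rule for opsin and GFP animals. I will record the number excluded from each group.

4. On Wednesday, at the same time of day, I will repeat the test using light settings validated for our inhibitory opsin. GFP males will receive the same illumination, which covers effects of light and of being tested twice.

5. Someone blind to group will score attacks, latency and movement from video. Males that reach the time limit without attacking will have censored latencies.

6. I will compare Wednesday's attack rates and latencies between groups, taking Monday's latencies into account, and then verify expression and fibre placement.

Fewer or later attacks than in GFP males, with normal movement, would support a role for these cells in the aggression. The outline stands, and I will screen on Monday and silence on Wednesday.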